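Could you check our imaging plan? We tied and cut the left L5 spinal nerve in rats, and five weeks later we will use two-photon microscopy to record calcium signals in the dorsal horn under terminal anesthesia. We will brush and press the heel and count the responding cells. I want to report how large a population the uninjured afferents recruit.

The usual approach credits every responding cell to uninjured afferents, but that assumes L5 is still disconnected. Rat L5 axons can grow around a tight ligature, conduct from the sciatic nerve by two weeks and reach the paw by three to four. A calcium signal cannot tell you which route drove it, so interrupt L5 during the session.

1. Inspect the ventral side of the ligature under a dissecting microscope. Regrowth starts as an easily missed translucent strand, even beside an intact knot.
2. Image the heel responses.
3. Free the stump and cut it, with all regrowth, at the original injury site.
4. Promptly image the same cells again. This gives your count for spared input.
5. Finally, cut the L5 dorsal root centrally and record from 30–50 µm filaments across most of it. Sciatic stimulation should evoke nothing.

Report both counts. Re-cutting also removes most spontaneous L5 firing and could change dorsal horn excitability, so cells that fall silent were not necessarily driven by regenerated fibers.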